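Can a molecule miss its target even when the target is in the tube? Some antibodies that neutralise HIV at a sugar-bearing site are poorly captured by the isolated envelope subunit containing that site. Possibly they prefer the assembled envelope, or the laboratory subunit has different sugars. Either way they are undercounted, because a part offered alone need not behave as it does in the whole.

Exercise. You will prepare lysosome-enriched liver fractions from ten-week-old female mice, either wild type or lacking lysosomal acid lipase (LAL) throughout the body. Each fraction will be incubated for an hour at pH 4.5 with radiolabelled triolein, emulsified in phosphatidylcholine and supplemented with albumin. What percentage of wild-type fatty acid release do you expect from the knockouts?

Solution. The substrate is being offered without its natural neighbours. Where neighbours help a protein engage, leaving them out shrinks its apparent contribution. LAL corresponds to the undercounted antibodies, and the plain droplet to the isolated subunit.

The analogy cannot identify the missing help, but for LAL it is known to be negatively charged phospholipid. Phosphatidylcholine has no net charge, and liver has other acid lipases that tolerate this. The answer may therefore be near 100%, wrongly suggesting that LAL hardly matters. That figure rests on thin evidence, and may partly reflect compensation in knockouts.

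To reveal the deficiency, prepare 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. Test both emulsions on the same fractions, with and without 20 µM Lalistat 2, an LAL inhibitor. The charged mixture should separate the genotypes more widely. Measure LAL as its inhibitor-sensitive rate, and keep plain phosphatidylcholine for studying the other lipases.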